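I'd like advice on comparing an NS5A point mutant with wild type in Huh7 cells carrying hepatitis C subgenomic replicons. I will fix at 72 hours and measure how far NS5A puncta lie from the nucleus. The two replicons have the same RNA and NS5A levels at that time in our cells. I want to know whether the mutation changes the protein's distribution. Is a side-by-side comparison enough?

Yes, it is. Extra controls become necessary when a mutant replicates less or makes less protein, because a changed pattern might then follow from the deficit. In that case you would add unrelated mutants with the same deficit, since plasmids alone can show clustering that replicons lack. Your replicons have equal RNA and NS5A at 72 hours, so wild type already is your matched control. You are also looking directly at replicating cells.

Fix and stain the two together, and keep acquisition settings constant. Have someone code the slides, select NS5A-positive cells at random, and compare cells with similar total staining. Record distance from the nucleus separately from intensity. NS5A patterns don't always agree from one lab to the next, so make sure yours holds over independent experiments, and treat each experiment as a replicate.

Go ahead with the two replicons, and report a consistent difference in distance as an effect of the mutation in your system.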